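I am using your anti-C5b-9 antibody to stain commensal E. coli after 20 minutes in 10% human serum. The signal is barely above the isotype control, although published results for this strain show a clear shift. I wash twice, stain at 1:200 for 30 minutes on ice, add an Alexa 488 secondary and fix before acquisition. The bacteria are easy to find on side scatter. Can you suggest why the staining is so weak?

My best bet is that little C5b-9 is being deposited because the complement is weak, although the staining may also need adjusting. I would check these in order.

1. The serum or buffer may be limiting. Use a fresh aliquot of complement-preserved serum stored at -80 °C, and incubate at 37 °C with about 0.15 mM calcium and 0.5 mM magnesium. Keep bacteria near ten million per mL, and compare 10% with 30% serum.
2. The primary may be too dilute. Try 1:25 to 1:200 for 45 to 60 minutes, matching the isotype by concentration, and confirm that the secondary recognises its species and isotype.
3. Your cells may differ from the published ones. Growth phase and medium alter the surface, so match those conditions or use washed mid-log cells.
4. You may be losing the most heavily coated cells, which can pellet poorly or shift in scatter. Widen the gate and try a 10-minute incubation.

The quickest check is to run your strain beside a K-12 strain in active and heat-inactivated serum, staining for C3b in parallel. No C3b on either suggests the serum or buffer. Good C3b without C5b-9 on K-12 suggests the antibodies, while staining of K-12 alone points to your culture.

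If K-12 stays negative despite being killed by the serum, try a fresh secondary, then send us the lot number and plots.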